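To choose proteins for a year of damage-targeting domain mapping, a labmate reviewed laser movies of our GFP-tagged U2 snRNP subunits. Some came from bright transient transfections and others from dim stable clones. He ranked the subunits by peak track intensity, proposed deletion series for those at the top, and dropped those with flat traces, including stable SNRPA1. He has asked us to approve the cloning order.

The order should wait, because this ranking may reflect spare protein as much as damage binding. Below saturation, enrichment roughly follows the product of site number, affinity and free fraction. Transfection can provide a surplus, whereas a dim clone may commit almost everything to splicing.

He should first compare all subunits at matched low brightness and at two to four times that level. Low expressers also need separate one-hour treatments with vehicle, 50 μM DRB and 100 nM spliceostatin A, since halting transcription or splicing can free engaged molecules. Imaging should begin immediately. He should score the track's fractional signal relative to baseline, divided by the equivalent nuclear value, with background removed and with undamaged regions and plain GFP as controls.

Any subunit revealed by both drugs and higher expression belongs back on the shortlist, though its native accumulation remains unproven. Values below one need their own category, as inhibition strengthens the exclusion of SF3A3.

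The availability explanation has narrow support, so he should check for faster photobleaching recovery after treatment. The eventual mutants need mobility checks too, because a deletion that prevents spliceosome assembly could brighten a stripe without improving damage binding.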